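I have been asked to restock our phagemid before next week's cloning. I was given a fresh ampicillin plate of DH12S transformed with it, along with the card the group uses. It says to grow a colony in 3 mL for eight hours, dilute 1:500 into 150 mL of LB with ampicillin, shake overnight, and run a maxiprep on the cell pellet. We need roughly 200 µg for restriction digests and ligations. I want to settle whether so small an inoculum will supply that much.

Seeing DH12S, a phagemid and a large dilution together makes me pause. When this strain is infected with M13KO7 to secrete single-stranded DNA, the harvest depends on how many cells the helper first reaches, and expanding them afterward can wipe it out. Not every lab finds that, so for such a job I would infect the full volume near OD600 0.6 and check a diluted side culture on a gel.

This card involves no helper, though. I am extracting double-stranded plasmid from the pellet. The phagemid replicates from its plasmid origin and passes to daughter cells under selection, so growth really does multiply my product. The small inoculum is fine.

I will follow the card as written, putting 0.3 mL of starter into 150 mL and shaking at 37 °C for 12 to 16 hours. Then I will pellet the cells, run the kit, measure A260 to confirm that I have 200 µg, and verify the construct with a diagnostic digest.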